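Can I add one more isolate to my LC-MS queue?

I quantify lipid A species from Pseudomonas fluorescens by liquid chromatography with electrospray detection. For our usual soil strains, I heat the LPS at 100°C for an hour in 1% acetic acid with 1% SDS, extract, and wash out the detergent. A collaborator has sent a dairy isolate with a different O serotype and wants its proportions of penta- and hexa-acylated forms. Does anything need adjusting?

The different serotype matters, because it hints that the core may differ too and resist cleavage. Your proportions would then describe only the fraction released. Serotype alone cannot predict this, so silver-stain an SDS-PAGE gel of equal amounts of hydrolyzed and untreated LPS. Any remaining ladder should be fainter than tenfold-diluted untreated material.

Otherwise, raise both reagents to 2%, then 4% if needed, sampling hourly for four hours at 100°C. Adopt the gentlest treatment that clears the ladder. After escalating, confirm your proportions on independently prepared LPS using 1 M acetic acid at 100°C for 1.5 to 4 hours.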